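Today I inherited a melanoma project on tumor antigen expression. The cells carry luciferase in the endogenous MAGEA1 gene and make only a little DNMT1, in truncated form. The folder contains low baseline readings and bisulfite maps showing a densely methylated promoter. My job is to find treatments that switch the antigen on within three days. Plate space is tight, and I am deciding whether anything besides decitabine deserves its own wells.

I cannot take retained methylation as proof of intact silencing. With DNMT1 like this, EZH2/EED or class I HDAC inhibitors alone may give tenfold induction or more without demethylation, probably because repressor scaffolding is lost. Parental cells and UHRF1 hypomorphs respond much less.

These drugs therefore get their own wells. I will titrate around 1 µM tazemetostat and 300 nM mocetinostat for 72 hours alongside parental cells, divide by each line's vehicle signal, and bisulfite-sequence the responders. The evidence comes from one colorectal model, so melanoma needs this check.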